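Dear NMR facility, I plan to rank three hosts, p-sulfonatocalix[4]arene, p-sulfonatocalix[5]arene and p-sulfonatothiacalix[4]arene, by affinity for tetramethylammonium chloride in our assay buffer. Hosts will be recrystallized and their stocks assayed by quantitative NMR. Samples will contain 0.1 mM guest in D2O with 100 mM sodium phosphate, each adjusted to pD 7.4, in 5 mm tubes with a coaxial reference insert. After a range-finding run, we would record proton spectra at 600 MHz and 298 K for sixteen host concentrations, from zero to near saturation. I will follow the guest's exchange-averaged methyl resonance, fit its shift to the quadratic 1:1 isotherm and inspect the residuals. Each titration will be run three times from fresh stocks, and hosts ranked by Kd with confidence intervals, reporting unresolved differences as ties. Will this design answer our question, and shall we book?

For a shift titration to yield an affinity, we need fast exchange, a measurable shift on binding, one dominant complex and a guest concentration that leaves curvature in the isotherm. Tetramethylammonium suits this well. Its twelve equivalent protons give a strong signal at 0.1 mM, the aromatic cavities should shield it substantially, and a small cation generally enters and leaves these open bowls quickly. Different limiting shifts among the hosts will not distort the ranking, because we fit each separately.

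Could binding be too tight to measure? As a rough estimate, we expect dissociation constants from tens of micromolar to several millimolar in this much salt. The quadratic equation handles depletion across that range, and the range-finding run lets us place points around the bend and out towards saturation. Uncertain hydration of the solids could corrupt the concentration axis, but quantitative NMR of the stocks deals with that.

Next we have the buffer. Sodium associates with these anionic hosts and competes with the guest, and their phenolic groups differ in acidity, so they will not necessarily carry equal charges at pD 7.4. That would complicate a claim about intrinsic cavity preference, but we are asking about affinity in this buffer, where those effects belong in the answer. The large sodium excess also limits changes in competition as host is added, and adjusting every sample prevents pD drift. Heavy water may alter the constants slightly, probably in a similar way across the series.

Finally, a reference compound could bind the host and shift, but the coaxial insert keeps them apart, and susceptibility changes should be tiny beside the binding shifts. These hosts lack long greasy chains, so aggregation is unlikely, and substantial departures from 1:1 binding should appear in the residuals.

I am fairly confident that the risk of a misleading ranking is low, particularly with unresolved differences reported as ties. We should book the time and go ahead as planned.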